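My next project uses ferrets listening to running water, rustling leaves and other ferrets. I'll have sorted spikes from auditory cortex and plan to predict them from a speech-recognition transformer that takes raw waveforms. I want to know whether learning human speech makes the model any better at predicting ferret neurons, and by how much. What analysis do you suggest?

Use a newly initialized copy of the transformer as your reference, with default settings, several seeds, unchanged preprocessing and no learned weights, biases or normalization statistics.

Merely permuting trained weights could exaggerate the benefit. It does so for a cochleagram-fed ResNet50 predicting squirrel monkey spiking, especially with vocalizations. That hasn't been established for ferrets or transformers, though scoring both controls would reveal whether it matters for yours.

Fit each network's readout the same way, subtract the reference score from the trained score, and present the difference with a strong cochleagram regression.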